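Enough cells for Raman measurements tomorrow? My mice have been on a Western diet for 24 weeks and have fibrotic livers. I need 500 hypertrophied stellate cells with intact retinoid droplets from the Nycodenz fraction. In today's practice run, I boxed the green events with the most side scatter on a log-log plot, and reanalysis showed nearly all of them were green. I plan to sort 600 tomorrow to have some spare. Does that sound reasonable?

Accepted answer: Move that box first. Cells from the top of the scatter range are usually opaque after sorting and lack defined droplets, despite being brightly green. Replot with linear side scatter, ideally from 561 nm, to open up the bands. Cut off the high band and keep the medium one. This boundary isn't widely validated, so confirm it by checking both under phase contrast and fluorescence. Even then, only half or so will be intact. For 500 usable cells, sort 1,000–1,500 events, plus extra for handling losses.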